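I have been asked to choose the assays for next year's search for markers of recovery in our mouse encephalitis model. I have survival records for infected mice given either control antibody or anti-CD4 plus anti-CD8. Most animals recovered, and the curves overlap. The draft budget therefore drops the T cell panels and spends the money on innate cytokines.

Curves like these record the net result of losing protection, injury and mutual restraint together. Mice missing one subset can die more often than mice missing both, so I cannot cut those panels yet. I will request concurrent control, anti-CD4, anti-CD8 and combined groups, sized for the single depletions, and test each against control by log-rank at 0.05/3. I also need daily weights and tissue virus at about three weeks, since survivors may recover poorly. Evidence for this reversal is thin and models disagree, so I must check ours before settling the budget.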